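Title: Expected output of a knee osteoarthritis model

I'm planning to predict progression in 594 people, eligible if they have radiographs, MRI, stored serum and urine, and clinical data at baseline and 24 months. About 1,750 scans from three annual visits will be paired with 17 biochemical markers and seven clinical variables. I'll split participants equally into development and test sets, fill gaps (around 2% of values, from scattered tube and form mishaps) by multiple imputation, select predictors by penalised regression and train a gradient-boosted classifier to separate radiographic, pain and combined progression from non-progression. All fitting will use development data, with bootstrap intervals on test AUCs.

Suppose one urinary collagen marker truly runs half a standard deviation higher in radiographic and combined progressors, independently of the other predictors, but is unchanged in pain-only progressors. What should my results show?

A shift of half a standard deviation leaves the groups overlapping considerably. For a roughly normal marker with similar spread in each group, it corresponds to an AUC of about 0.64. If your four outcome groups are reasonably balanced, each half of the study has about 75 people per group, putting the shift at roughly three standard errors for each affected comparison. The repeated scans do not increase that number of independent people.

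Imputation could distort the comparison if missing values differed systematically from measured ones, particularly by outcome. Scattered tube and form mishaps give little reason to expect that. Even if the imputed 2% carried no signal at all, the shift would fall only from 0.50 to about 0.49 standard deviations. With imputation fitted on development data and test outcomes kept out of it, there is no realistic route to erasing this association or creating one for pain.

Requiring 24-month data could exclude people who deteriorated fastest and left the study. That may limit how well the model transfers to other patients, but it cannot remove a difference that is present among the people you analyse, as you are supposing here.

You should therefore expect the marker to be selected, most likely, and to contribute modestly to predicting radiographic and combined progression, with no reproducible contribution to pain-only progression. Alone, it should give test AUCs near 0.64 for the first two against non-progression and near 0.50 for pain only, with 95% intervals of roughly ±0.09. The full model's AUC depends on the other predictors. As a rough guide, this independent signal could lift 0.70 to about 0.74, or somewhat less with boosting on a sample this small, and the interval on that gain may include zero even though the effect is real.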